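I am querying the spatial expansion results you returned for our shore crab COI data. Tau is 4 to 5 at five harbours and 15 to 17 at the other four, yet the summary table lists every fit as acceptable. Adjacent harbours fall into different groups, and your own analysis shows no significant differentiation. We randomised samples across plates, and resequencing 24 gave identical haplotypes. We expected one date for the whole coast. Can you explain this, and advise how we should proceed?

Most likely your harbours share one history, with two nonzero peaks in the mismatch distribution. The spatial model allows only one expansion peak and tends to follow the dominant one, so small sampling differences can tip tau between them. "Acceptable" means only that the model was not rejected, which can happen even when it ignores a peak. Your checks make laboratory error unlikely.

I would proceed as follows:

1. Overlay the observed and fitted curves for each harbour and inspect the bootstrap values of tau. Recurring peaks near 4 and 16, with intervals spanning both, would support this explanation.

2. Refit each harbour from starting values near 4 and 16, or profile the fit across fixed values of tau. Nearly equal errors mean the data cannot choose, while a better solution than the original means that search stalled.

3. Pool the harbours, which the lack of differentiation supports, since single samples can lose a peak by chance. If there is just one nonzero peak, fit once with at least 1,000 bootstraps.

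4. Draw and map a haplotype network. Two peaks could reflect successive expansions or contact between old lineages. With contact, the higher tau reflects divergence, which can long predate arrival on your coast, so fit each lineage separately. Check any isolated haplotypes for stop codons and species identity.

5. If both peaks recur, simulate one and two expansions with your sample sizes, for example in SPLATCHE, which may need modifying for two. Compare your curves with the 95% envelopes of 1,000 replicates.

Please do not average the nine values or date the two harbour groups separately. If two expansions fit better, date each peak for the whole coast, provisionally until nuclear markers confirm them. If the results remain unstable, report that COI cannot resolve the timing.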